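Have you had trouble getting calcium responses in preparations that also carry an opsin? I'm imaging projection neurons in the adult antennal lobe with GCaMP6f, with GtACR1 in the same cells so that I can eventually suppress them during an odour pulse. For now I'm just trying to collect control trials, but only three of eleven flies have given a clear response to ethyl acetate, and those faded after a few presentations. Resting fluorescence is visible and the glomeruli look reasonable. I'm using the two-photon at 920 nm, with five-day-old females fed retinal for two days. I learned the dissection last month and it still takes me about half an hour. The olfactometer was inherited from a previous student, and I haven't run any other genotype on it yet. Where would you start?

I'd start with the olfactometer, then run flies with GCaMP6f alone. The opsin could contribute, but an untested rig and a new dissection are likelier explanations. In order, I'd consider:

1. Odour delivery may be failing. Ethyl acetate is volatile, so a small source depletes over repeated puffs. Make a fresh 1:100 dilution in paraffin oil, using a few millilitres in a vial. Check valves, leaks and flow at the outlet, ideally with a photoionisation detector. Try one-second pulses in roughly 0.5 to 1 litre/min of humidified air, a minute apart.
2. The preparation may be compromised. Wet or glued antennae and stretched antennal nerves abolish responses while leaving normal-looking glomeruli. Keep the antennae dry, minimise cold anaesthesia, and perfuse with carbogenated saline, checking that it contains calcium. Half an hour is workable if the brain stays submerged.
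3. You may be activating GtACR1. Two-photon scanning at 920 nm can excite it, as can monitors and the blue light used to find the sample. Dissect under dim light, allow several minutes of darkness, and keep power around 10 mW at the sample, scanning only during trials.

For the quickest check, puff fresh odour by hand at a fly that has stopped responding, watching DM1 or DM4. A response implicates the olfactometer. If there is none, rest it for five minutes with the laser off and retry, since recovery suggests opsin activation or adaptation. Finish with high-potassium saline. A large signal shows that the neurons and indicator work, pointing towards the antennae or nerves.

Next, interleave about five flies each of GCaMP alone, your genotype without retinal, and your genotype with retinal. If all fail, have an experienced colleague watch a dissection. If only the retinal-fed flies fail, reduce power, pixel dwell time and scanning over the cells. If both opsin groups fail, suspect expression burden or a second UAS transgene diluting GAL4, and try another insertion or a more sensitive GCaMP. If either opsin problem persists, a weaker opsin line (5×UAS instead of 20×UAS) may help, particularly if yours has added trafficking signals, which put more channel in the membrane.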